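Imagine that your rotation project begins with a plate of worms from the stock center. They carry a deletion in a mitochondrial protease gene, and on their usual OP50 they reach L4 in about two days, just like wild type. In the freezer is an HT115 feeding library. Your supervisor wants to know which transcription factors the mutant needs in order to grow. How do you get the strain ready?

Most of you would outcross, run a PCR and start screening. But the band reports on one locus, and you have judged the rest of the genome on only one food. Strain RB2355 shows the danger. It carries an unintended copper-importer mutation that you would scarcely notice on OP50. On HT115, with no RNAi at all, it cuts the pace of development roughly in half. Screen such a worm and you may collect modifiers of copper deficiency.

That is just one stock, so find out about yours. Take several outcrossed homozygous lines, wild type, and an independently made protease null. Put their bleached eggs on OP50 and on pure empty-vector HT115. Why bleach? Worms carry bacteria with them, and one part OP50 in a hundred can hide the trouble.

Time them to mid-L4, using three replicates of over fifty and allowing at least five days. Keep the lines that agree with the independent null on HT115, or use that null if none do. Only then decide when to score.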